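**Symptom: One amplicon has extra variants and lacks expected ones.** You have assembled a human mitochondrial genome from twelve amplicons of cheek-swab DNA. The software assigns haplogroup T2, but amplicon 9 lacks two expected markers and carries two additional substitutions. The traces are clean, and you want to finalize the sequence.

**Likely cause:** The amplicons may come from different people. Amplicon 9 is the likeliest stray, but it could be the only correct one, so reproducing it cannot clear the assembly.

**Remedy:** Using the original extract, never stored products, re-amplify and sequence all of amplicon 9 with its overlaps, plus at least one other amplicon covering sites that separate the candidate haplogroups. Classify each separately. If amplicon 9 now matches a confirmed majority, replace it whole. If it holds and the majority changes, resequence the genome. If two haplogroups remain, investigate contamination or nuclear copies.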